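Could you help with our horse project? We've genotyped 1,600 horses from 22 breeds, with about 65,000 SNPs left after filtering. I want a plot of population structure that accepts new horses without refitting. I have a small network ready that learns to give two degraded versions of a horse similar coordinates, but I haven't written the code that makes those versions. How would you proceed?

Build that code around one-allele substitutions. Merely dropping calls, even aggressively, can leave you with about quadruple the breed errors in new horses.

1. Pick a fresh substitution probability for each version, uniformly from 0 to 0.99. Biologically implausible rates are fine.
2. Apply it to every SNP, replacing 0 or 2 with 1, and 1 with an equally likely 0 or 2.
3. Only then drop some calls as a supplement.
4. Because this hasn't been widely tested, benchmark it against dropping alone, using three-nearest-neighbor breed assignment of horses excluded from training.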